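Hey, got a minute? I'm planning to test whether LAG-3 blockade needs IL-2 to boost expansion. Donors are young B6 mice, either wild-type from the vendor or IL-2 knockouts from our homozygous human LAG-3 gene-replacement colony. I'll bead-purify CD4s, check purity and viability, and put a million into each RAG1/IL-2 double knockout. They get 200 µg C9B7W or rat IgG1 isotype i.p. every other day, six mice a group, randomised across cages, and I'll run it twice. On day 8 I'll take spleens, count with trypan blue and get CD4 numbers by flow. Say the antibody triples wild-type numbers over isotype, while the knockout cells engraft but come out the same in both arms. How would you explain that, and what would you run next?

I'll start with what the count responds to: net accumulation of donor CD4 cells in the spleen. An antibody effect through donor LAG-3 requires both that the antibody binds and that the cells can respond. A flat result could mean failure at either step.

Your donors differ in more than IL-2. The vendor mice express mouse LAG-3, whereas the knockouts come from a homozygous replacement colony and express only human LAG-3. C9B7W recognises the D2 domain of mouse LAG-3 and isn't expected to bind the human protein. The tripling in wild-type cells tells me that dosing and delivery are adequate, but the knockout cells have no target.

If IL-2 were entirely irrelevant to blockade, what would I see? Wild-type numbers would triple, and knockout cells would engraft and come out the same in both arms. That is your result exactly, and the purity, viability and isotype controls would all look fine.

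I also wonder about the cells' starting state. IL-2 knockouts have defective Tregs and accumulate activated CD4 cells early, so bulk preparations may differ considerably even from young donors. That could alter responsiveness in a corrected experiment, although I don't need it to explain this one.

I'd therefore attribute the missing response to the species mismatch, leaving IL-2 dependence untested. First I'd stain activated cells from both donors with C9B7W and an anti-human LAG-3 antibody, expecting reciprocal staining. Then I'd repeat the transfer using IL-2 knockout and IL-2-sufficient littermates that both carry mouse LAG-3, sorting naive CD4 cells from each. Alternatively, I'd take both genotypes from the humanised colony and use a human LAG-3 blocker, confirming that it boosts the IL-2-sufficient cells. If the boost then disappears without IL-2 despite antibody binding, and returns when IL-2 is supplied to both antibody and isotype arms, I'd believe that blockade needs it.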